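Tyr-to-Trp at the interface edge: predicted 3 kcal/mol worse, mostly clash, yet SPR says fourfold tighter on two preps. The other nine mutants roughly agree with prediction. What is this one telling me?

Most likely the real interface makes room for the Trp in a way your model can't. Edge residues often move, and a fraction of an angstrom can erase a 3 kcal/mol clash. Fourfold tighter is about 0.8 kcal/mol, quite reasonable for extra packing by a larger ring. With two preps agreeing, I'd believe the SPR and keep the mutant.

Look at what the Trp hits in the model:

- If it hits side chains or a loop, sampling is probably too restricted. Repack within about 8 Å with extra rotamers and backbone minimization, or use Rosetta flex ddG with its usual 35 models, treating wild type identically.
- If it sits in the old Tyr orientation with open space nearby, try flipped and outward-facing rotamers, then minimize.
- If it hits a retained water or a poorly resolved residue, check the density and crystal contacts, then remove the water or try another starting structure.

If the clash disappears, you have a plausible explanation even if the score only reaches neutral. Rerun the other nine with the same settings to check that their agreement survives. If it persists, the rearrangement may be beyond the method, and a structure is only worthwhile if further designs depend on it.

It's also worth revisiting other large edge substitutions rejected mainly for clash, since you may have discarded more winners.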